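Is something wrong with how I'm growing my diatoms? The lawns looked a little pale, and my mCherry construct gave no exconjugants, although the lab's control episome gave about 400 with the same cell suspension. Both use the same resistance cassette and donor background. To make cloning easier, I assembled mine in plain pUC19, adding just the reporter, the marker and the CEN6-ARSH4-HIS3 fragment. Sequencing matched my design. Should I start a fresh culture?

Your diatoms are fine, since 400 control colonies came from the same suspension. From your description, your plasmid has no origin of transfer (oriT). Plain pUC19 lacks the RP4/RK2 oriT that helpers such as pTA-Mob need to mobilise it, and CEN6-ARSH4-HIS3 only maintains the episome once it arrives. Sequencing wouldn't flag this because the omission is in the design.

1. Compare your sequence with the control episome, looking for a feature labelled oriT, often beside traJ. Align the actual sequence, in case it came along unannotated with one of your fragments. This should settle it in minutes.

2. If it is missing, move your mCherry cassette, with its promoter and terminator, into the control backbone. I'd choose this route because that backbone already works in your hands. Alternatively, amplify the control's whole oriT region and insert it outside your cassettes, which is handy if you have a convenient unique site, although high-copy pUC constructs can be less stable.

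3. Sequence the new plasmid and transform it into the donor, selecting for both it and the helper (gentamicin at 20 µg/mL for pTA-Mob).

4. Repeat the mating alongside the control episome and a no-donor negative. Expect colonies after about 10 to 14 days on selection.

5. Screen eight to twelve colonies by PCR and fluorescence, since expression varies between lines. Use a bandpass emission filter around 600 to 640 nm and compare with wild type, because chlorophyll can swamp mCherry through a longpass filter.

If oriT turns out to be present, check that your particular donor clone still carries the helper and an intact construct, then repeat with two fresh clones. A quick mating into an E. coli recipient with a distinct resistance will show whether the plasmid transfers. If it does, check that the diatom marker's promoter and terminator match the control's in full.

Slight paleness often reflects lawn age or bright light, so just subculture as usual while you reclone and use four-day lawns next time.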